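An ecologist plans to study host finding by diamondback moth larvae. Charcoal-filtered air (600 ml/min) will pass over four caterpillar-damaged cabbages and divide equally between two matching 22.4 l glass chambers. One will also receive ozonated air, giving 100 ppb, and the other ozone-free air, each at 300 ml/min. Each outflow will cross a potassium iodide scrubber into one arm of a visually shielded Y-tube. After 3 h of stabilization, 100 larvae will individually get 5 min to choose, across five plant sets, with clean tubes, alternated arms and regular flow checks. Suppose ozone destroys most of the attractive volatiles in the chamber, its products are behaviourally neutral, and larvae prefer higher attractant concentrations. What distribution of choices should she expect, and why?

Following the air through, I find that each chamber receives 300 ml/min of the same plant odour plus 300 ml/min of added air, so dilution matches. Residence time is about 37 minutes, and three hours allows nearly five volume changes, enough to approach steady state. On her assumptions, the ozone-free arm will carry considerably more attractant.

Could a difference between chambers or lines override that? It would have to rival the loss of most of the attractant. With a shared source, matching glass, checked flows, shielding and alternated arms, I think that is unlikely. Alternating arms doesn't cancel a contaminant in one chamber, but nothing here suggests one.

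The scrubbers deserve more thought. They keep ozone away from the larvae, and ordinary losses of volatiles should be similar on both sides. Only one receives ozone, however, and oxidising iodide can release iodine, especially in moist air. The ceiling is roughly one iodine molecule per ozone molecule, or about 100 ppb, while retention as triiodide or conversion to iodate should lower it. I can't say whether larvae would notice what escapes. To reverse the prediction, it would have to attract them more strongly than cabbage odour, which seems implausible. Repellence is more credible and would exaggerate the expected preference. Running the apparatus without plants, with ozone assigned to each chamber in turn, would measure that contribution and any chamber bias.

I would expect a clear majority of responding larvae to choose the ozone-free arm, because it retains more attractive volatiles. Some will still choose the ozonated arm, since attractant remains and larval choices are noisy, and some won't choose within five minutes. Something like two to one is a rough illustration, as the exact split depends on their dose response. Loss of the host cue is sufficient to produce this preference without any avoidance of ozone or its products.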